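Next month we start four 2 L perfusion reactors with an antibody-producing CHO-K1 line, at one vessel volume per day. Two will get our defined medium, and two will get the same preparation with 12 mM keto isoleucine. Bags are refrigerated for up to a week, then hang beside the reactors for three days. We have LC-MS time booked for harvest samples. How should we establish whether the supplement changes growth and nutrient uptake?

Spend some of that instrument time on the feeds. Keto isoleucine can deplete riboflavin in the bag, and at your dose you should be prepared to lose over half. Harvest samples alone cannot separate that from consumption. Riboflavin also supplies cofactors for respiration and the TCA cycle, so a shortfall could confound your comparison. The size, speed and biological effect of the loss are uncertain, so work through these steps.

1. Quantify riboflavin itself in both finished media, using a labeled internal standard to account for ion suppression. Check pH, osmolality and keto isoleucine alongside it.

2. Follow cell-free portions through the refrigerated week, the three days of hanging and reactor conditions. Set bag lifetimes from the results. If riboflavin matches throughout, skip step 3.

3. If the loss exceeds assay variability, exclude light and try adding the keto acid at the last moment or through a separate line. You could instead replenish riboflavin or run an equally depleted control. None of these fixes is proven, so assay the outcome.

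4. At steady state, calculate q = D × (Cin − Cout)/Xv from each reactor's own perfusion rate, measured inlet, measured outlet and viable cell density. Subtract chemical loss in the vessel, expressed per cell. The inlet matters most: if it were really 0.5 units and the outlet 0.25, assuming 1.0 would triple your answer.

5. Before assigning a growth or metabolic change to the supplement, test whether restoring riboflavin alters it.

6. To look for other interactions, analyze fresh medium at several doses. Flag signals that track dose with R² above 0.8, setting aside those eluting within 0.1 minutes of the additive as possible ionization artifacts.

Thiamine can form adducts at 37 °C, but its concentration should stay essentially unchanged. Cysteine forms thiazolidines that probably remain available to cells, so free cysteine may understate your supply.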